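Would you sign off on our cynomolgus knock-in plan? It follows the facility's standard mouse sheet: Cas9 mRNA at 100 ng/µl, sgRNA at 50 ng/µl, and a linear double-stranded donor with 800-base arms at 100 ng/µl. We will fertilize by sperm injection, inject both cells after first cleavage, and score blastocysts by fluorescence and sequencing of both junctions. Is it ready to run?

Along with the recipe, you have carried over another animal's timetable. A stage name describes how an embryo looks, and gives no assurance that different species repair DNA alike at that point. Waiting for first cleavage helps in mice, but here it is likely to cost you positives, and you might accept the shortfall as normal for monkeys.

Cynomolgus knock-in works best in the zygote and much less well at two cells. It is poorest at four, although that is nearer genome activation. Cleaving monkey embryos may lack the mouse's long G2 phase and open chromatin, but that idea is untested, and the ranking itself has a slim evidence base.

Keep your mix and change the timing. Begin looking for pronuclei about six hours after sperm injection, and inject 1–3 pl once you see two. To improve on that, add 100 ng/µl CasRx mRNA and three or four POLQ guides, each at 50 ng/µl, which temporarily suppress microhomology-mediated end joining. Give part of each collection control guides, and confirm the knockdown by quantitative RT-PCR.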